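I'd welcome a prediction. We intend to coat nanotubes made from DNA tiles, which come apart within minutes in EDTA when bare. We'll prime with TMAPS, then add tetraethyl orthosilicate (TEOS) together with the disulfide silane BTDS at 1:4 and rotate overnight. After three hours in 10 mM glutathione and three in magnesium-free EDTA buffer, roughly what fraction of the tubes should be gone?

You might fear that the DNA would hold together even without its shell, but the behaviour of your bare tubes rules that out. The difficulty is in predicting a product from its feed when two monomers are vying to enter it. A fast minority can have the deciding effect, probably because it forms a connected layer ahead of the slow majority.

TEOS could give your tubes such a layer, with nothing in it for glutathione to attack. Far fewer would disappear than the ratio suggests, perhaps none. On DNA origami crystals, even 1:5 can yield an undissolvable coating. For nanotubes this is only a suspicion, particularly as results are inconsistent across labs.

To settle it, run your mixture beside a preparation in which BTDS wholly replaces TEOS, with more precursor and more time. Borrow the starting conditions for individual origami: sixfold TMAPS per nucleobase, then undiluted BTDS at 125-fold, rotating for four days. Increase dose and time until unreduced tubes withstand EDTA. Then count surviving tubes by electron microscopy for both coatings, with and without glutathione.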